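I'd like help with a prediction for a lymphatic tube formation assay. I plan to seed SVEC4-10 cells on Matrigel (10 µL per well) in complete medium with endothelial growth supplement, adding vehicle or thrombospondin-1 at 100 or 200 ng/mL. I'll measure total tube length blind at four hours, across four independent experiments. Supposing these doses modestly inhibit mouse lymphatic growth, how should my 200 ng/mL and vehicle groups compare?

Your top dose is roughly 0.45 nM of thrombospondin-1 trimer. Assuming 50 µL and 10,000 cells per well, that is over a million molecules per cell, so depletion within four hours is unlikely. SVEC4-10 cells form networks in roughly three to six hours but take much longer to double, so you will mainly measure migration and cord assembly. Serum adds some thrombospondin-1 and the supplement promotes tubes, which could narrow the gap, but both groups share that background.

I did wonder about cell identity, since this transformed line comes from lymph node vessels and has some blood endothelial features. To change the prediction, though, that would have to abolish or reverse the response, and thrombospondin-1 generally inhibits blood endothelium too. It mainly limits claims of lymphatic specificity.

Your 10 µL of Matrigel gives a sound bed, roughly 0.8 mm deep, in an angiogenesis slide. You would need about 50 µL only if using ordinary 96-well plates.

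Given your supposition, expect modestly shorter total tube length at 200 ng/mL than with vehicle, as a rough guess by 10–30%, with more gaps in a still recognisable network. The 100 ng/mL group will probably fall between them.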